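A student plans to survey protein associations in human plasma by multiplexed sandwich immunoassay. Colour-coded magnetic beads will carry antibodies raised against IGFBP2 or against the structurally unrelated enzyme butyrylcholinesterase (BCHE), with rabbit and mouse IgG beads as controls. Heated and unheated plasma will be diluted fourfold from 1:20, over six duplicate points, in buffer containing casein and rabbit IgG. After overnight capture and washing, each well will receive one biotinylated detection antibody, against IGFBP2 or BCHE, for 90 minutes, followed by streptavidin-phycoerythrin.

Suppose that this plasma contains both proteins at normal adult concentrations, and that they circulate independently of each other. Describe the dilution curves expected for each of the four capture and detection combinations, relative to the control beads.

The two matched combinations should give strong signals that fall with dilution, while the two crossed combinations should stay near the control beads throughout.

IGFBP2 capture with IGFBP2 detection should decline sigmoidally towards background. At roughly a few hundred ng/mL in plasma, the protein spans about 15 ng/mL to 15 pg/mL between 1:20 and 1:20,480. BCHE is roughly ten times more abundant, so BCHE capture with BCHE detection may plateau at first and remain positive further down the series, depending on antibody affinity. Both pairs need accessible epitopes for capture and detection, and heating may raise or lower their signals by exposing or destroying these.

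IGFBP2 capture with BCHE detection, and the reverse, should be essentially flat. Each bead retains its own target, but nothing links that target to the protein being detected, and free protein is washed away. Heterophilic antibodies could bridge capture and detection reagents, but the rabbit IgG in the buffer suppresses this, and any slight residual rise at 1:20 should also appear on the control beads.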